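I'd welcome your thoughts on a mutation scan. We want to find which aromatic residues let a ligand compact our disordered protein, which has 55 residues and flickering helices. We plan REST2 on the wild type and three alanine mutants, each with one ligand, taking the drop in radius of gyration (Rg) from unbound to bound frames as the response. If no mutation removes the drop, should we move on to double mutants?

Consider first that your response has no independent "before". Its starting value comes from cases that went uncaught, and when catching depends on shape and sampling is limited, those can misrepresent the original population. The ligand probably picks out compact conformers in each variant, leaving swollen unbound sets. You could keep mutating in pursuit of a compaction that even the wild type doesn't undergo.

Unbound frames can overstate the ligand-free Rg by roughly 1 Å while satisfying convergence checks, and that alone can produce the drop. So your next run should be the wild type without ligand, matched in force field, box, temperature ladder and length. Measure the bound ensemble against it, combining blocking errors in quadrature. Give each mutant its own ligand-free run too, since mutation can change the baseline.

Then examine size and helicity together. A ligand can enrich compact helical states while leaving average Rg alone. If the wild type shows such enrichment beyond error, across several choices of threshold, look for the mutation that removes it.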